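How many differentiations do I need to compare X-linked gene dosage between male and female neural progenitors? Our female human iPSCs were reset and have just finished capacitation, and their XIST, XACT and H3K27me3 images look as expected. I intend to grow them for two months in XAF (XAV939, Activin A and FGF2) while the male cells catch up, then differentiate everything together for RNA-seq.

Change the waiting period first, because replication cannot correct a reactivated X. Two months in XAF can eliminate XIST despite the Wnt inhibitor, and any resulting reactivation could masquerade as a sex difference. Bank now, then expand briefly in E8, which preserves XIST longer. Before differentiating, repeat your imaging and count cells missing both XIST and H3K27me3 domains. Biallelic XACT alone should not disqualify cells, as it can linger after inactivation. The evidence for E8 covers only one line, so confirm silencing of your target genes by nascent RNA-FISH before planning replicates.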